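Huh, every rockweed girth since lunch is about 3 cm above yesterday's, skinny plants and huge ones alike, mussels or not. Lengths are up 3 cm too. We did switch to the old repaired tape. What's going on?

The repaired tape has almost certainly lost about 3 cm at or near its zero end. If it now starts at the 3 cm mark, everything reads 3 cm too long, whatever the plant's size. Stretching or shrinkage would give an error that grew with the measurement.

1. Lay it against a rule or yesterday's tape, holding the end just as you did on the plants. Check at 10, 50 and 100 cm and on both sides of the repair, since an overlapping splice only affects readings beyond it.
2. If the offset is constant, subtract it from every length and girth taken since the switch. Keep the original readings and note the correction. There's no need to redo the plots.
3. Remeasure five or so plants with a good tape to confirm. If the old one turns out to be accurate, check whether someone is using the wrong point as zero.
4. Swap tapes if you can. Otherwise, start from a clear mark beyond the repair and subtract that value.

Make the correction before calculating biomass, especially if your equation squares girth, because a 10 cm plant read as 13 cm comes out about 70% too heavy from girth alone. Label the tape now so that it doesn't catch the next person.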